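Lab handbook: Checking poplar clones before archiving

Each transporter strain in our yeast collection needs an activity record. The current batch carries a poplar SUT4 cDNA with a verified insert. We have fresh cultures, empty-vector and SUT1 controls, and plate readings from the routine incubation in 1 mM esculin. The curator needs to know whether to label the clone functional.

1. Retest at 8 mM esculin in 25 mM citrate, pH 5. At 1 mM, a working low-affinity transporter can look exactly like the empty vector, even when SUT1 performs well.
2. Run 1, 2 and 4 mM alongside, checking that everything dissolves. Support for 8 mM is thin and differs among labs, so verify it for this clone. Include the empty vector throughout, because background can also rise.
3. Shake cells in 200 µL for 60 minutes at 30 °C. Keep calcium low, since high levels inhibit uptake.
4. Spin at 1,300 × g for five minutes and wash twice with 200 µL of buffer to remove free dye.
5. Read at 367 nm excitation and 454 nm emission. Divide by OD600 to correct for cell density.
6. Repeat with 20 mM sucrose, glucose or sorbitol. Record the clone as functional if uptake reproducibly exceeds background and sucrose inhibits it clearly more than the others.
7. Refer persistent negatives for radiolabelled sucrose testing. Extra dye is unlikely to help a protein that rejects esculin or misses the plasma membrane.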